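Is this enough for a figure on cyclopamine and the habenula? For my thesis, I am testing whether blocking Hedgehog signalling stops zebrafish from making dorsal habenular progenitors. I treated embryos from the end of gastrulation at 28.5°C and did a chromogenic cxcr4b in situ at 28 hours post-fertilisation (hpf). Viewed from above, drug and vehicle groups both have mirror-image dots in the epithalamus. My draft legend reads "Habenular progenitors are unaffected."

That legend could report no effect when the drug has abolished the progenitors altogether. Your dots are most likely projection neurons in the pineal, another source of cxcr4b. They can persist even in smoothened mutants that go on to lack habenular expression. At 28 hpf, healthy habenulae show either nothing or a handful of positive cells on the left.

Repeat the treatment and fix at around 36 hpf, matching stages if cyclopamine slows growth. Treat that age as a guide, as little data underlies it, and make sure nearly every vehicle embryo has clear habenular staining. Switch to fluorescent detection, add HuC/D and a nuclear label, and take optical sections from above. Find the pineal by its shape and position, then record each neighbouring habenula separately.

Follow up with habenular brn3a at 48 hpf, taking care not to count tectum. Losing both markers while keeping retinal cxcr4b and tectal brn3a would support an early defect.

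Until then, your legend should say that presumed pineal expression remains and that habenular progenitor formation is unresolved.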